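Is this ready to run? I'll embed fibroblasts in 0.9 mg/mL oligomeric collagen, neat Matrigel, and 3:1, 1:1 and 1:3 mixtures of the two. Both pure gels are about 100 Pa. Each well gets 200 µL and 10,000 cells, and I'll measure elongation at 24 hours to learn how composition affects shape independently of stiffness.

Your design assumes that a property shared by two ingredients survives mixing. That is unsafe when the property depends steeply on concentration, because each ingredient waters down the other. Here collagen drops to 0.68, 0.45 and 0.23 mg/mL, while the Matrigel is also below full strength. The middle of your series will be too soft, and any rounding there could be wrongly blamed on ligands.

The little evidence available says that stiffness survives 25% Matrigel, then sinks beneath both pure gels at 50–75%. Probably thinning and lost fibril connections cost more than reinforcement returns.

So add a cell-free run first. Using one Matrigel lot, gel three samples of each formulation on the rheometer for 30 minutes at 37 °C, and compare storage moduli at 1 Hz and 1% strain. Leave any softened blend out of your claim about composition alone.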